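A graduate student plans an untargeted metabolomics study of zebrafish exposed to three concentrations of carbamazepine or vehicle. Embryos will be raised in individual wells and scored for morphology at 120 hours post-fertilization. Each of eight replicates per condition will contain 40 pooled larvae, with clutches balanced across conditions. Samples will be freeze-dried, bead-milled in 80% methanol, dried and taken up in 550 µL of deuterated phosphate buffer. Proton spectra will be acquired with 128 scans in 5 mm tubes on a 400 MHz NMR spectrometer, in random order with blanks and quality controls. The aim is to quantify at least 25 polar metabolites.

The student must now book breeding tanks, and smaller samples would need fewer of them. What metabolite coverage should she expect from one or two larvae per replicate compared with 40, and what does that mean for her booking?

NMR signal depends on the concentration in the tube, so the question turns on how much a larva's contents are diluted. A larva at 120 hours weighs a few tenths of a milligram, and we can assume it holds roughly 0.25 µL of water. Transferring its metabolites into 550 µL dilutes them about 2,000 times. A compound at 1 mM in the animal therefore reaches about 0.5 µM in the tube, even with perfect recovery.

With 128 scans at 400 MHz on an ordinary probe, a reasonable working limit for quantification is 10 to 20 µM, depending on peak shape and overlap. One larva would need a tissue concentration of about 20 to 40 mM to reach that, and two would need 10 to 20 mM. Only the most abundant compounds, perhaps taurine, creatine or lactate, might come close. She should expect anything from no quantifiable metabolites to a handful.

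Forty larvae supply about 10 µL of tissue water, so the dilution falls to about 55 times. Compounds at roughly 0.5 to 1 mM now come within reach, including many amino acids, organic acids and energy metabolites. Coverage of around twenty to thirty is plausible, although crowded peaks make her target of 25 uncertain. These are rough estimates, but an error of two or three times would not rescue the smallest samples.

Could she compensate elsewhere? Signal relative to noise grows with the square root of the scan count, so using twenty times less material requires 400 times as many scans. A run of about ten minutes would take nearly three days. Better extraction cannot help, since we already assumed full recovery. Nor is the loss of individual variation a reason to avoid pooling, because she is comparing treatments and has eight replicate pools for each.

She can be very confident that one or two larvae would miss her aim, and she should keep the pools of 40. Four conditions with eight replicates require 1,280 larvae, so she should book enough tanks for about 1,700 eggs, allowing for a quarter being infertile or lost before sampling.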